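# BADA can miss septa in *Deinococcus radiodurans*

In live, exponentially growing *D. radiodurans*, a 30-minute pulse of the green fluorescent D-amino acid BADA labels the outer wall but can leave septa dark. This unlabeled wall still expands over the next cell cycle, as does the labeled wall. Relying on BADA alone could therefore make you count two sisters as one cell, or wrongly conclude that only the outer wall grows.

Add the membrane stain Nile Red, which reveals the septa that BADA misses. To map growth, continue with steps 3 and 4, which are workable but not shown to be better than other methods.

1. Incubate cells in TGY2x medium with 31 µM BADA for 15 minutes at 30 °C with agitation. Add 15 µM Nile Red for another 15 minutes, then rinse in medium.
2. Image an aliquot immediately. Inspect the channels separately, because Nile Red has poorer signal-to-noise. It locates septa but does not report wall synthesis.
3. Return the culture to the incubator for one cell cycle, about 130 minutes, then image a fresh aliquot. Two-laser time-lapse imaging can arrest growth.
4. At both times, choose newly separated pairs: elliptical, with no notch at the junction and no new septa. Starting pairs need fully green outlines and red-only septa. Fit ellipses to the membranes and compare green and red-only lengths between times, excluding septa built during the chase. Longer red-only stretches mean that septal wall has expanded, either before or after becoming outer wall.

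The cause of the dark septa isn't established. Bulky BADA may reach them poorly, or it may arrive but be poorly incorporated or retained. The counterstain helps either way.

The pattern occurs in newly separated pairs under these conditions, and probably at other stages. It isn't established for other doses or pulse lengths, fixed or stationary cells, or other species. The smaller probe HADA probably does reveal septa.

Before dropping the counterstain, check whether the problem occurs. Stain half a culture with both dyes and half with Nile Red alone. Choose settings at which Nile Red alone shows no green septa. In unselected double-stained cells, mark closing and completed septa using only the green channel, then compare with red. If green misses septa, keep the counterstain. If it shows them all, BADA alone locates them, but the chase loses its starting contrast.

Nile Red alone with one low-power laser can time septum formation. If your red channel is occupied, 30 µM HADA for 30 minutes is workable for staging cells. If you use BADA to count cells, locate septa or map growth, add Nile Red.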